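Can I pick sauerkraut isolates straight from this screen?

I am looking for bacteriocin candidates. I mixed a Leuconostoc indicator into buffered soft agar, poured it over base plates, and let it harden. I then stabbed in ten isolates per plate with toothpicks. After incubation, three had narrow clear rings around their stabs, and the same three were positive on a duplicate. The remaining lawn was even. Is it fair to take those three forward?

Yes, take those three. Attribution becomes doubtful when producers grow first and liquid top agar is added afterward. A poorly diffusing peptide that has built up on the surface may then be spread over other isolates' positions or onto empty parts of the plate. You inoculated after the agar had hardened, so everything your isolates secreted on that plate was made after the flow had stopped. A ring centered on a stab can be credited to that stab.

Measure from the edge of growth to the edge of clearing, record both replicates, and streak the three positives from your master stocks to check purity. Record the other seven as showing no inhibition under these conditions. A narrow ring is worth pursuing, since width depends on diffusion as well as on the amount and potency of the inhibitor.

Then do the usual tests of what caused it. Check whether activity survives neutralization and catalase, to exclude acid and peroxide, and whether a protease removes it.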